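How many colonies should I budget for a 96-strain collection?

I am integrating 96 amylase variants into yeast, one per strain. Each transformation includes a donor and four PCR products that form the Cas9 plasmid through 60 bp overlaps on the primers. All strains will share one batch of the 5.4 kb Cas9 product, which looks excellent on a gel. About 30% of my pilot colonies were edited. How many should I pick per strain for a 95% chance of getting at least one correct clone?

Use n = ln(0.05)/ln(1 − p), rounded up, where p is the edited fraction. That means nine colonies at 30%, but five at 50%, so first find out whether your shared fragment is holding p down.

A product that long can look perfect while missing an overlap, and yeast that close the plasmid without it grow but never receive Cas9. To check, run PCR on a dilution of each purified product with 20-mers matching its extreme ends. Your tailed primers would hide the problem by rebuilding those ends. Run a blank and, ideally, a known good assembly alongside.

If the good assembly amplifies and a product does not, make that product afresh from the source template with another enzyme, such as PrimeSTAR GXL, and repeat the check. Complete overlaps are worth a modest loss of accuracy, though you should sequence any plasmid you reuse. If neither amplifies, sort out the PCR first.

Then repeat your pilot and budget from the new p. The fix has not been widely tested, and passing does not mean every molecule is intact, so measure the gain before counting on it.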